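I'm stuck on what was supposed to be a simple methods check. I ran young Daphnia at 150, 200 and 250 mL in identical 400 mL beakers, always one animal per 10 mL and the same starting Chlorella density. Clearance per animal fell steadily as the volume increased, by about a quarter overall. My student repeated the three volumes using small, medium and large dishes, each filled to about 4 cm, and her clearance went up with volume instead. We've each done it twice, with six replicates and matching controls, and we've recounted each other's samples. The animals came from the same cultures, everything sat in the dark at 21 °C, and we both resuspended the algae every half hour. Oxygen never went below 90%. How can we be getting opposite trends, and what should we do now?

My best bet is vessel shape. Adding volume made your water deeper but hers wider, so the ratio of depth to diameter rose for you and fell for her. In relatively deep, narrow water, Daphnia spend longer climbing and resting, so they average slower speeds and probably meet less food, even with ample oxygen.

Crowding near the bottom, wall collisions and algae settling between stirs could also contribute.

Cross two diameters with two depths, say 7 and 9 cm by 3.5 and 6 cm, keeping vessel material and stocking density constant. Run six replicates plus controls, split between you. Expect clearance to fall with depth and rise with width. Check animal positions under infrared, and sample top and bottom before stirring.

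If shape explains it, standardise and report both dimensions. To compare volumes, hold depth divided by diameter constant, ideally at two ratios, since absolute depth may still matter. If algae are settling, use full bottles rotated at 1 rpm.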